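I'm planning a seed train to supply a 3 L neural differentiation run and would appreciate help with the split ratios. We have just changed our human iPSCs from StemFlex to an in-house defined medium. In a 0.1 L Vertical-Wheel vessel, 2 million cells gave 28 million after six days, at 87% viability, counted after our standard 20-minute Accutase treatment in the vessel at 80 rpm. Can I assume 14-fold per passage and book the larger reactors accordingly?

Hold the booking until you know what that 14-fold represents. It is growth multiplied by harvest recovery. You might have grown 28 million cells and collected them all, or grown twice that and lost half. Both could read 87% viable, because destroyed cells drop out of the measurement. After a medium change, losses that large are possible, and affected cultures may expand less with each passage.

Here is the plan I would follow.

1. Start a vessel you can sacrifice in the new medium, with StemFlex in parallel. Use replicate StemFlex harvests to define acceptable recovery.
2. On each harvest day, take 3 mL before anything settles, stirring at roughly 40–60 rpm to lift every aggregate. Note how much culture remains.
3. Digest the pelleted sample in 1 mL Accutase for 20 minutes at 37°C. Flick every five minutes and save trituration for the end. Culture density is the mean of three counts divided by three.
4. Dissociate the vessel normally. Look for uniform cloudiness, and record any strands, surviving aggregates, or unexpectedly clear liquid.
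5. Calculate percent recovery as 100 × (harvested cells/mL × resuspension volume) / (culture density × remaining volume).
6. If it falls short, investigate agitation first. Both portions spent equally long in Accutase, so simple overdigestion would not explain the gap. Don't count on a shorter digest, or keep stirring to remove clumps. Compare lower speeds, gentle dissociation outside the reactor, and several levels of Pluronic in the growth medium.
7. Carry your chosen process through at least three vessel-to-vessel passages. Recovery, fold expansion, and morphology should stay steady, with log cumulative expansion linear in time.

Medium-dependent shear sensitivity is a working explanation based on thin evidence, and those remedies are untested. Your line may behave differently, especially with adaptation or more frequent feeding, so let your measurements decide.

Then set split ratios from the viable cells harvested per cell seeded across those passages, and recheck recovery in each larger vessel. If the run cannot wait, build the train in StemFlex.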